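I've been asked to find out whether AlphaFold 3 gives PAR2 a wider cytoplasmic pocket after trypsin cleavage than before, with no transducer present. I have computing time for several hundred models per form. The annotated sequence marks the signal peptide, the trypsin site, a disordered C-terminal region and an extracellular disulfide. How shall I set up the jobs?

Most people would worry about seed-to-seed scatter, but several hundred models are plenty to show that spread.

What bothers me more is that my unstimulated reference contains material that might serve as a stimulus. A baseline that is already switched on leaves little room for any treatment to register. I remember that platelet lysate in culture medium can turn on interferon signalling in untreated tumour cells, probably shrinking the apparent effects of test compounds.

My lysate would be the C-terminal region. AlphaFold 3 can thread a receptor's tail into the pocket meant for G protein or arrestin, and low confidence doesn't stop it from affecting the helices. If that happens with PAR2, both forms will probably lean open, and I might report that cleavage does little.

I'll therefore remove the tail from both inputs, at one shared position just after helix 8. One will begin at the mature N-terminus and the other at the trypsin site, with 100 models each. Matching sets with the tail retained will show its contribution, but I'll judge cleavage from the tailless pair, as a prediction to test in cells.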